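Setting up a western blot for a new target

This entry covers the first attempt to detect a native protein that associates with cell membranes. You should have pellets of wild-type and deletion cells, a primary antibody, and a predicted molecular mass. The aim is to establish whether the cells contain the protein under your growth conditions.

Most people would boil every sample, but that can abolish the band, even for a small globular protein that needs no detergent.

1. Lyse both strains cold with protease inhibitors, since unheated extracts can retain active proteases.
2. Add reducing Laemmli buffer and split each lysate, so the starting material matches.
3. Give one portion 10–15 minutes at room temperature and the other 5 minutes at 95 °C, because structure cannot guarantee heat tolerance.
4. Blot equal amounts together promptly, since loading controls cannot expose this loss.
5. Choose the treatment with the strongest band absent from the deletion, because that absence establishes specificity.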